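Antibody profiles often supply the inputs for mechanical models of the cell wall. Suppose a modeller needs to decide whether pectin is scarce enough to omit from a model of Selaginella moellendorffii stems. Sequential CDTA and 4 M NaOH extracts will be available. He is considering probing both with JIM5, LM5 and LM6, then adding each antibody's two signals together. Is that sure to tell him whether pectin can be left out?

A hasty reading of CDTA alone could remove pectin from the model simply because most of its signal went unmeasured. In this spikemoss, homogalacturonan, galactan and arabinan signals can be concentrated in the NaOH extract, where JIM5 continues to bind despite de-esterification. Probing both fractions is therefore the essential first step.

Nevertheless, the answer is no. The summed signals cover only material that dissolved, and spikemoss walls can hold on to most of their pectic sugars even after a day in each solvent. An intense NaOH spot does not establish good recovery.

The modeller should run all three antibodies on each fraction, using readings below saturation and referring them to the same starting mass. He can try LM19 beside JIM5 on the alkali fraction to look for overlooked homogalacturonan. He should then measure galacturonic acid in the original wall preparation, both extracts and the final residue, which shows how much was present and how much stayed behind. Pectin should remain in the model unless those sugar measurements confirm that it is scarce.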